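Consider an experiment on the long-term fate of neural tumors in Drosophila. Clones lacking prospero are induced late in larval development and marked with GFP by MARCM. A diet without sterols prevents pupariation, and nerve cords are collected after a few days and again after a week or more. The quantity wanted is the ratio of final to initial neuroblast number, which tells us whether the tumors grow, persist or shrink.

Most people would divide the final green count by the initial one. However, a cell appears green only while it maintains its reporter. If N mutant neuroblasts exist and a fraction f are labelled, the observed count is G = fN. Therefore:

G₂/G₁ = (f₂/f₁) × (N₂/N₁).

The green ratio equals the true ratio only when f stays constant. Here it starts near one and declines, because many cells lose GFP as they become quiescent-like. Reduced transcription is the suspected cause. An unchanged population thus seems to shrink.

Since G cannot determine both unknowns, N needs its own measurement, and Miranda persists in these cells. Induce sparsely, image complete cords, and obtain N by counting contiguous supernumerary Miranda-positive cells regardless of GFP. Exclude lone normal neuroblasts by position, using controls of matching age and diet. Calculate N₂/N₁ directly, and report f = G/N afresh for every condition and time.

The assumption that clusters represent clones remains unproven by independent tracing. Check that G approximates N in young clones and that uninduced cords contain no clusters.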